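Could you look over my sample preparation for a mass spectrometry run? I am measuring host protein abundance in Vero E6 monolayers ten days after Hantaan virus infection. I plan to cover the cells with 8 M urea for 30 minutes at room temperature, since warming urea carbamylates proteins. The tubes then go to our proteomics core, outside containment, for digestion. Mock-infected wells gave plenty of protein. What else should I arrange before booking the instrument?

How strongly a reagent unfolds proteins does not predict whether it inactivates infected cells. Hantavirus in monolayers can survive 8 M urea or unheated 1% SDS, while the milder 0.5% NP-40 can leave none detectable. Try NP-40 for 30 minutes, and ask the core about removing it, because it interferes with mass spectrometry. The supporting evidence is narrow, so check it inside containment.

1. Treat replicate infected monolayers with your complete buffer, using the most cells and least liquid you expect. Include saline-treated infected wells.
2. Put everything through two rounds of dilution and 100-kDa ultrafiltration.
3. Add a little virus to identically processed uninfected lysate, since retained detergent could stop survivors from growing.
4. Culture the retained material on fresh cells for at least 7–9 days, ideally with further passages.
5. Test the supernatants by immunostained plaque assay, as hantaviruses barely damage cells.

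Both controls must grow, and one positive treated replicate rejects the buffer. Book the instrument once you have a pass and biosafety approval.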